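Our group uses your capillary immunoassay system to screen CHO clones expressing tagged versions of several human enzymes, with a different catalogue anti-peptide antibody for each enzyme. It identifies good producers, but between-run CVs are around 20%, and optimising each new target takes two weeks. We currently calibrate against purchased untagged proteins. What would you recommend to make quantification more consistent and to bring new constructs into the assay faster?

I would switch to one monoclonal antibody against the tag, with a single tagged calibrator for every enzyme. You then optimise detection once, and each new construct should need only a run or two. If your tags differ, standardise on one tag and position for future constructs.

Titrate the antibody to saturation and reserve a large lot. Store the calibrator in single-use aliquots at −80°C, and include a five- or six-point curve in every run, diluted in parental CHO lysate or conditioned medium to match your samples. Keep denaturation and exposure settings fixed.

Run a pooled positive sample in duplicate each time, and normalise lysates to total protein, or secreted product to viable cell number and culture time. A CV of 10 to 15% is a reasonable goal. If yours stays high, compare aliquots of one preparation across runs with independent preparations in one run, which separates assay variation from sample handling.

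For each new construct, check size and dilution linearity, starting at about 0.05 to 1 mg/mL lysate, with a parental control. Tag response can vary between proteins, so ranking clones is straightforward, but absolute yields need a one-off comparison with a quantified preparation of that tagged enzyme. Keep the anti-peptide antibodies for confirming finalists or investigating tag clipping. Any raised against the tagged end may bind the fusion poorly or not at all, understating yield against an untagged standard, so test those on equimolar tagged and untagged enzyme first.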